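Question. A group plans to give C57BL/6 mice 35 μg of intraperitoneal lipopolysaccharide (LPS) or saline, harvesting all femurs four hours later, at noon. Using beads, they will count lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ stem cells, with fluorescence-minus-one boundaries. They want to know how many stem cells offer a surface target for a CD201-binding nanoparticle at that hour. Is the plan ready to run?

Model answer. Daily rhythms in stem cell traffic are no concern, because both groups are harvested together.

More interesting is that cells must display a protein to be counted, and treatment may remove it. Cells that lose their identifier then get mistaken for cells that have gone. LPS does lower CD201 markedly within four hours, so a census of all stem cells would have to omit it from the gate and report it separately.

That error, however, requires CD201 to be standing in for a cell's existence. Here, displaying CD201 is itself the property of interest. A stem cell without it offers the nanoparticle no target and is rightly excluded. Run the plan as written, and report CD201-bearing stem cells per femur.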